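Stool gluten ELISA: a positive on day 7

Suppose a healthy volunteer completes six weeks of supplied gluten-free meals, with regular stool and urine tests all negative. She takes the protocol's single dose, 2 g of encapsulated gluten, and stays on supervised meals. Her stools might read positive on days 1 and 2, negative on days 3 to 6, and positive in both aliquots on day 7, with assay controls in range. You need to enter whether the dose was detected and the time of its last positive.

Assessment. This pattern does not indicate an assay fault. Gluten peptides often appear on and off after 2 g, and a minority of healthy adults are positive at about a week, occasionally following several negative days.

Such a reading causes trouble when doses are given in succession. A late positive can then fall within the excretion windows of two doses, and crediting it to the newer one can exaggerate that dose's detection rate. This volunteer has had just one dose, after a long and verified gluten-free period, and her diet has stayed controlled. No other dose competes for the result, so it can be read at face value.

Action. Keep all the readings as measured, including the negatives, so that the record does not imply continuous excretion. Do not discard the late sample as an outlier or mark it indeterminate, and do not add a comparison group on its account. Enter the dose as detected, with the first positive on day 1 and the last observed positive on day 7.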